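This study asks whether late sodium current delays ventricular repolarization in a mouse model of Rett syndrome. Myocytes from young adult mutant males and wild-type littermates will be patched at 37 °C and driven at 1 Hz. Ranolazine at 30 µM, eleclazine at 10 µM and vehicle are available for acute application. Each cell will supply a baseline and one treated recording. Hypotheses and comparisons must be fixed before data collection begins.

Primary comparison: We will test eleclazine against time-matched vehicle in both genotypes, predicting shorter APD90 in each. Basal late current appears to influence normal repolarization, so shortening in mutants alone cannot establish a disease-specific effect. That claim will require a treatment-by-genotype interaction.

Secondary comparison: Ranolazine will be analyzed separately, with prolongation predicted. At this concentration it lengthens mouse APD90 despite late current inhibition and negligible IKr, presumably through other currents. Pooling the blockers could therefore cancel real effects. Failure of ranolazine to shorten APD90 will not count against our hypothesis.

Outcomes: Each cell contributes 100 × (treated APD90 − baseline APD90)/baseline APD90, together with its change in triangulation, APD90 − APD25. Models will nest cells within mice.

Verification of block: At matching concentrations, we will apply one-second steps from −120 to −20 mV every ten seconds. After subtracting traces recorded with N-methyl-D-glucamine replacing sodium, we will integrate over 350–800 ms and normalize to capacitance.

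Sample size: Prior evidence is thin, so pilot recordings will supply effect sizes. Conclusions will cover only these recording conditions.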